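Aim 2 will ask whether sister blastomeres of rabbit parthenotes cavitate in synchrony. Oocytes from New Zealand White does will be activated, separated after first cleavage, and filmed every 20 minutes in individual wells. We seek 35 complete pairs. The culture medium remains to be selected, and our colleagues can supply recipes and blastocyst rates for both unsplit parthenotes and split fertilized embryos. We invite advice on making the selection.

Review: All the information on offer concerns embryos one manipulation short of yours. Choosing from it assumes that whatever suits each manipulation will suit their combination, yet a shortcoming may appear only when both are imposed.

A recipe could thus look excellent for activated embryos and for split ones, and still leave you with few pairs to film. Erratic growth in that medium might also be read as true asynchrony between sisters.

My concern comes from mice, where separated 2-cell parthenote blastomeres can largely fail in KSOM(aa), despite its supporting intact parthenotes and split fertilized embryos. The better starting point there is a commercial single-step human IVF medium. No cause has been established, so I can't say whether rabbits will behave alike.

Please add a selection stage on split parthenotes themselves. Compare SAGE 1-Step with your colleagues' preferred recipe, at roughly 25 pairs each from shared activations, in the filming wells. Choose by the fraction giving two blastocysts, and use its lower confidence bound, together with activation and handling losses, to justify the number of does.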